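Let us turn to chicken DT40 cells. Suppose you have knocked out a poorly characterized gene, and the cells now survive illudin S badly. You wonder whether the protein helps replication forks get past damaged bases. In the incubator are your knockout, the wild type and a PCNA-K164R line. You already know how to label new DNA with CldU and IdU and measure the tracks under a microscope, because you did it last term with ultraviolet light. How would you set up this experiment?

Start by asking when the damage arrives. Ultraviolet light makes lesions at once, so you could irradiate between consecutive pulses and take a ratio on each fiber. Illudin S needs activation inside the cell, and its effect on replication builds for hours after you wash it away. If you add IdU right at washout, even a real tolerance mutant may show barely shortened tracks. So you have to build in a wait.

Here is the schedule. First, pulse with 25 µM CldU for 30 minutes, before the cells see any drug, and wash. That is your baseline. Second, treat for an hour with 50 ng/ml illudin S. Third, and please underline this, wash and allow three hours in plain growth medium. Fourth, pulse with 250 µM IdU for 30 minutes. Finally, wash in cold PBS and harvest.

You may object that the colors will no longer touch. That is true, and we accept it, because joined tracks are of little use if they were made before the defect appeared. Forks have moved, finished and started in those four unlabeled hours, so treat the colors as two populations. Since the pulses were equally long, you can summarize each sample as its median IdU length over its median CldU length.

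What about controls? Each genotype gets a vehicle sample with the same wait, and those should come out close to one. Treated wild type may do so as well, which is why you need the PCNA-K164R line to show that the drug was active.

Now, this timing comes from limited work in human fibroblasts, and slow adduct formation is the likely explanation rather than a measured fact. Chicken cells may activate the drug at another rate. Pilot zero, one and three hours, and take the earliest that clearly distinguishes PCNA-K164R from wild type. Much longer waits risk confusing slow forks with collapsed ones.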